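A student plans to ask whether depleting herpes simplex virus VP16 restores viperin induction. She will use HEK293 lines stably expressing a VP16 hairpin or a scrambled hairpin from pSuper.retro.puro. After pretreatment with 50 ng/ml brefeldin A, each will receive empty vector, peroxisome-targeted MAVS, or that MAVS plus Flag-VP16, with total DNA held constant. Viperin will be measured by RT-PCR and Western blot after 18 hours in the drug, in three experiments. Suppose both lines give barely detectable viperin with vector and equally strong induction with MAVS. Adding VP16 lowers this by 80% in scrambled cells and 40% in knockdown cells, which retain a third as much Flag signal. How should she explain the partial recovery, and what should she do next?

A hairpin reduces its target mRNA without eliminating it, so knockdown cells still make some VP16. Hairpins can also trigger antiviral signalling or silence unintended genes, but that should show up as altered baseline or MAVS-driven viperin. The lines match on both and diverge only when VP16 is added, so such effects are an unlikely explanation.

Depleting VP16 therefore restores viperin from 20% to 60% of full induction, and the remaining third of the protein plausibly accounts for the remaining inhibition. Next, she should titrate Flag-VP16 in scrambled cells to see whether a third as much protein gives about 40% inhibition, and deepen the knockdown, expecting fuller recovery.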